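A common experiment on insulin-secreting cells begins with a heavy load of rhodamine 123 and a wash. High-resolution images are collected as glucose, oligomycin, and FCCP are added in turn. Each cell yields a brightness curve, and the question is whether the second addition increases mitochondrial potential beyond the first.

Measure a nuclear region that stays empty of mitochondria in a maximum projection of the spatially high-pass-filtered movie. To see why, write total light as M + C, mitochondrial plus cytosolic. Quenching supposedly fixes M, but M ≥ 10C, so 0.05M ≥ 0.5C. Slight mitochondrial dimming by oligomycin therefore imitates substantial dye uptake. In your region M vanishes, so unfiltered, background-subtracted intensity divided by baseline follows C, falling with hyperpolarization and rising with FCCP. Follow M in the filtered images. If it falls without the nucleus, the cell's darkening does not demonstrate hyperpolarization.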